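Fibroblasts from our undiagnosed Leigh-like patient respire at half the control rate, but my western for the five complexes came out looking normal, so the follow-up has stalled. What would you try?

I would measure enzyme activities next. A normal western only shows that five subunits are present, and it can miss catalytic or assembly defects, particularly in complexes I and V. It also misses pyruvate dehydrogenase (PDH) deficiency, an important cause of Leigh syndrome.

First look at your respiration traces, normalised to cell number and compared with passage-matched controls. Low coupled respiration that recovers with FCCP points towards ATP synthase, especially MT-ATP6. Low maximal respiration suggests electron transport, substrate supply or fewer mitochondria.

Then compare substrates in permeabilised cells with ADP. Poor respiration on pyruvate plus malate, with normal glutamate plus malate, suggests PDH or pyruvate transport. If both are low and succinate is normal, suspect complex I. If all are low, consider complexes III and IV, coenzyme Q or mitochondrial content. Confirm with the relevant assays against citrate synthase, and use blue native PAGE to look for assembly intermediates. Before calling complex IV spared, check its activity and blot separately for COX4, since the usual marker, COXII, can stay normal in fibroblasts with a mitoribosomal defect.

In parallel, arrange full mtDNA sequencing and trio exome or genome analysis if these are outstanding. Use early-passage cells, since heteroplasmy can drift, and add fibroblast RNA sequencing if the DNA is unrevealing.

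Ask the clinicians now whether treatable mimics, particularly SLC19A3 and biotinidase deficiencies, have been excluded, because thiamine and biotin needn't wait for your results.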